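SiR-actin's job is to reveal a living cell's scaffolding. Unfortunately, it can also make that scaffolding clump and the surface blister, probably because it holds filaments too firmly. You photograph a shape that you helped to create.

Recording pipettes should reveal which neurons talk to each other. In rat brain slices they can miss many connections, possibly because leaking nucleotides silence them first. Both methods disturb what they report.

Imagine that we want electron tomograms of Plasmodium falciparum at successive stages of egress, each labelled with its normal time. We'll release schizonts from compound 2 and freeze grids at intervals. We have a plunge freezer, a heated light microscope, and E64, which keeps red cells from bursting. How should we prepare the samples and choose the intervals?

Notice that one way of catching the specimen acts on it while it is still working. That can rearrange the history you hope to reconstruct. E64 would be our stain or pipette solution, and our time labels could run late.

In live films, E64 can roughly double the time to vacuole rupture and poration. We don't know why, and some labs find otherwise, so for grids it remains a suspicion.

Film an E64-free sample at 37°C for 30 minutes, choose freezing times from it, and freeze E64-free cells. Use the inhibitor only for a separate set of trapped cells, and check its effect by comparing the fraction of ruptured vacuoles at matched times, counting burst cells too.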